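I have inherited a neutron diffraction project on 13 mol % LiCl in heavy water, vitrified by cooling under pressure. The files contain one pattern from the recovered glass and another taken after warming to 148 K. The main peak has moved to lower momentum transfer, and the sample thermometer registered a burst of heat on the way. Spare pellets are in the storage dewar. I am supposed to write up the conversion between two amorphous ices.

Above all, I must see whether the pressure-annealed dense glass has a separate, lower glass transition. Salty glass can expand and release heat just by relaxing, whichever radiation probes it. I'll anneal a pellet under pressure, scan it calorimetrically past the exotherm without crystallizing, hold near 128 K for 30 minutes, cool, and rescan. Two distinct transitions support polyamorphism, while one large shared transition matching a concentrated reference favors relaxation. The rescan alone cannot decide. Since laboratories disagree, I'll check my reading with diffraction every 2 K, looking for coexistence or drift.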